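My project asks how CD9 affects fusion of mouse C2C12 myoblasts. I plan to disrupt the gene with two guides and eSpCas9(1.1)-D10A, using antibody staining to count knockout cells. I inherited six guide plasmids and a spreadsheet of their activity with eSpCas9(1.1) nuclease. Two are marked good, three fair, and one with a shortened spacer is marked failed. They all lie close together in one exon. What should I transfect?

The natural first move is to combine the two good guides and shelve the rest. However, the spreadsheet describes nuclease cutting, which can understate a guide's value in a nickase pair. Even your shortened guide might work beside a strong partner, so neither its label nor its length should exclude it.

Using all six guides, transfect every opposite-strand, PAM-out combination within about 100 bp together with your D10A enzyme. Use three independent replicates and the same total DNA throughout, with non-targeting and one-guide controls.

Record the transfected fraction at about day 3 and CD9 loss at about day 10, keeping the myoblasts subconfluent. Subtract the non-targeting background from the CD9-negative fraction and divide by the transfected fraction. Shelve a guide only after all its pairings prove clearly inferior. Confirm the leading pairs by repeating them and sequencing across both nicks.

Rescue is documented at only a few targets in human cells and may not occur in yours. Should every pair be weak, try ordinary D10A or Sniper D10A before designing new guides.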